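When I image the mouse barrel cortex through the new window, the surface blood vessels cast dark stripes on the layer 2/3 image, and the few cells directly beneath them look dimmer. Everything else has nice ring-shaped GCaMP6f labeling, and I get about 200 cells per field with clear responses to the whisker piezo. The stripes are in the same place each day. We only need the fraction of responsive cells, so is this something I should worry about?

No, this is normal. Blood in the surface vessels absorbs and scatters both the excitation light and the returning fluorescence, so the tissue underneath looks darker. Stripes that stay put, ring-shaped labeling and about 200 cells per field with clear whisker responses all point to a healthy preparation.

The only consequence for your measurement is that shadowed cells have a lower signal-to-noise ratio, so a weak response could be missed and the responsive fraction slightly underestimated. With only a few cells affected, that hardly matters. If ten of 200 were shadowed and you missed every responder among them, a true fraction of 30% would read as 28.5%.

I'd carry on, with a few simple habits in the analysis:

- Draw a vessel mask on the mean image and leave the cells beneath it out of both the numerator and the denominator. Do this before looking at responses, and use the same rule for every animal.
- Judge each cell against its own baseline noise, for example by comparing the second before and the second after the stimulus across 30 or more trials, with blank trials to estimate false positives.
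- Count cells from the anatomical image. Activity-based detection misses silent neurons and can inflate the responsive fraction far more than the shadows lower it.

For reassurance, calculate the fraction once with and once without the shadowed cells. If the two agree within a point or two, you can just keep them all. Whisker stimulation can also dilate surface arteries and cause a small, delayed dip in fluorescence nearby, so a short response window is helpful, and I wouldn't interpret those dips as inhibition.

There's no need to raise the laser power for the dim cells, since that just exposes the rest of the field to more light. Choose new fields between the largest vessels when convenient, and save a picture of the vessel pattern, which is your best landmark for finding the same spot again.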